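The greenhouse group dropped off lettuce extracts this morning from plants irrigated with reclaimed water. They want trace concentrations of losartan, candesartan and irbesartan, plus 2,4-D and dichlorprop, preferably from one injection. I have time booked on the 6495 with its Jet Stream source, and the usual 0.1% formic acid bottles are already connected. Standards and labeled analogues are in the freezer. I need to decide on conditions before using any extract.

It is tempting to leave those bottles alone, since sartans run best as [M+H]+. But that could cost me about 90% of their signal. With 1 mM ammonium fluoride instead, most can respond around ten times as strongly on this source. The two herbicides, as [M−H]−, should vary by only 20–40%, much like perfluorinated acids. The drugs therefore get to pick the eluent, and polarity switching covers the rest.

I cannot take tenfold for granted, as it has not been widely confirmed. I will make an 8 ng/mL mix, ensure there is more than tenfold linear headroom, and inject 2 µL several times per additive in both polarities. The changeover needs a good flush and generous windows because pH moves retention. For each analyte, I will divide the average fluoride area by the average formic acid area.

Afterward, I will dilute until the weaker transition's signal-to-noise ratio is 10. Lettuce gets a separate check: 100 × (spiked extract area − unspiked extract area) / solvent standard area should be 80–120%. The labeled analogues stay in regardless.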